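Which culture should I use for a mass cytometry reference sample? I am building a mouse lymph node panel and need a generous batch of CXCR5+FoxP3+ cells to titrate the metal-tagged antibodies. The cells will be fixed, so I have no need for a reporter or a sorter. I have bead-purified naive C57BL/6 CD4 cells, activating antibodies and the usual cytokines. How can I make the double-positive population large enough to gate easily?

The usual recipe makes Tregs with TGF-β and IL-2, then switches to IL-6, IL-21 and anti-IL-2, but most of the resulting CXCR5+ cells lack FoxP3. Those cytokines erode FoxP3 acquired in culture, and IL-2 blockade lowers it too. Tregs taken from immunised mice do withstand IL-6/IL-21, but you are starting from naive cells.

Whatever the instrument, you need just one culture, because TGF-β turns on both markers. Coat a flat-bottom 96-well plate with anti-CD3 and anti-CD28, each at 2 µg/mL. Give each well 4×10⁴ cells in 200 µL complete RPMI, already containing 5 ng/mL TGF-β and 10 µg/mL each of anti-IFN-γ and anti-IL-4. Treat those three doses as starting points for titration.

Neither add nor block IL-2. The cells make enough to sustain FoxP3, and more would suppress CXCR5.

Harvest after 3.5 days, stain surface CXCR5, then fix and stain FoxP3. Around 40% or more should carry both. That figure comes from a single lab, so check a pilot plate, using wells without TGF-β to help place your gates.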